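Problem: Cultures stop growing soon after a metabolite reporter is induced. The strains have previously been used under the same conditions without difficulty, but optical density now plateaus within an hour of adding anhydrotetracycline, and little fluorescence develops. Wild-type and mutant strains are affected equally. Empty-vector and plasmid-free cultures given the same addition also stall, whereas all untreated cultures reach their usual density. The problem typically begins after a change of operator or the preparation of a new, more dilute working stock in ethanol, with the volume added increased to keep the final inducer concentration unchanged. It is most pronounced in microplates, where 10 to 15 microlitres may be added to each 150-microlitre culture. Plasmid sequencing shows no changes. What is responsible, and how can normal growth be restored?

The ethanol carrying the inducer is almost certainly responsible. Adding 10 to 15 microlitres to a 150-microlitre culture gives about 6 to 9% ethanol by volume if the stock is in neat ethanol, enough to severely inhibit or stop most laboratory bacteria. Stalling in empty-vector and plasmid-free cultures rules out reporter burden, and the weak fluorescence follows because the arrested cells make little protein.

Restore growth by using a more concentrated stock, keeping final ethanol at about 0.1 to 0.2% and no higher than 0.5%. For example, a 100 micrograms per millilitre stock diluted 1:1,000 gives 100 nanograms per millilitre anhydrotetracycline and 0.1% ethanol. Because that volume is too small to pipette into individual wells, dilute the stock 1:100 in growth medium just before use, then add 15 microlitres to 135 microlitres of culture. Give uninduced controls the same amount of ethanol, and start from fresh cultures, since solvent stress can distort metabolite levels even after growth resumes.

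One plate will confirm the cause. Compare untreated cells with cells given the current working stock, the same volume of ethanol alone, and the same inducer dose from a concentrated stock. Both high-ethanol conditions should stall, while the concentrated stock should give normal growth and fluorescence.

If cultures still stall with little ethanol present, check the stock calculation and prepare it afresh, because anhydrotetracycline itself inhibits growth at high concentrations. Then titrate from roughly 10 to 200 nanograms per millilitre and use the lowest dose that gives adequate signal.

Store the stock in tightly capped aliquots at −20 °C, protected from light. To prevent a recurrence when operators change, write the stock concentration, addition volume and maximum solvent percentage into the protocol alongside the final inducer concentration.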